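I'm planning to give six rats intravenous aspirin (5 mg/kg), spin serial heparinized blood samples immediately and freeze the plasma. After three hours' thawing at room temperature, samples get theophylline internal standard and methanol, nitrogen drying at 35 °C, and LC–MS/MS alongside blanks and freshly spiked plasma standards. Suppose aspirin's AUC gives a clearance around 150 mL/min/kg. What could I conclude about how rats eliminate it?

If that clearance were wrong despite clean blanks and good standards, the place to look would be something only your study samples experienced: three hours at room temperature. Rat plasma esterases hydrolyse aspirin to salicylate, heparin doesn't inhibit them, and they survive freezing. Freshly spiked standards skip that incubation, and theophylline arrives afterwards.

Substantial loss is likely. With a rough plasma half-life of one to two hours, only about 12–35% would remain, inflating clearance three- to eightfold. Because every sample loses a similar fraction, the curve and terminal half-life could still look convincing. Drying at 35 °C matters less, since the enzymes have been precipitated and the standards share that step.

Your figure is roughly twice rat liver blood flow or more, which invites a conclusion of extensive extrahepatic elimination. Aspirin really is hydrolysed outside the liver, but loss in the tube could account for the entire excess.

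You could therefore treat 150 mL/min/kg only as a probable overestimate, with no conclusion about route. Collect into chilled fluoride tubes, spin cold, acidify the plasma, store at −80 °C, and thaw briefly on ice. Measure salicylate too, and confirm stability using aspirin-spiked controls carried through the whole procedure from collection.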